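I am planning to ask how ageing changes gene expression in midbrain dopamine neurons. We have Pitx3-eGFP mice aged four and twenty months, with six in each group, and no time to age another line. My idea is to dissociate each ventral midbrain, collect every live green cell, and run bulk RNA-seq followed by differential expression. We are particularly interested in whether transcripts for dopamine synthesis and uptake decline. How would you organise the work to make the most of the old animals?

I would sequence the cells individually, because a green-only pool cannot distinguish altered expression from an altered mixture.

Besides classical dopamine neurons, Pitx3-eGFP marks a mainly medial population with little Slc6a3, the dopamine transporter gene. Only about half of these express any Th. Although they are around one labelled cell in ten in adult tissue, they can become the majority after isolation. Fragility of long-projecting dopamine neurons is the likely, unproven, explanation. If recovery worsens with age, dopamine transcripts will appear to fall even if no cell changes its expression.

1. Define your target as Slc6a3-high dopamine neurons, and say that Th-positive, Slc6a3-low subtypes fall outside it.

2. Reserve animals of both ages for histology. Count overlap of GFP, TH and Slc6a3 across the midbrain, taking care to include the midline.

3. From the remaining mice, index-sort live, nucleated, GFP-positive singlets, processing young and old together. Do not gate on GFP brightness unless the index data show that it separates the groups.

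4. Make co-expression of Th, Slc18a2 and Slc6a3 your second identity criterion. Sum counts from qualifying clusters within each animal, and test age using animals as replicates. Keep transporter-low clusters separate. This step matters most. Assign whole clusters using their wider profiles too, so that an old neuron with somewhat less Slc6a3 is not discarded.

5. Assess purity per cell. Th-negative cells expressing Nxph4 and Slc17a6, or Gad2 and Slc32a1, are the expected unwanted types, although some Th-positive neurons share those markers.

6. At each age, calculate relative recovery, [s/(1−s)]/[t/(1−t)], from each group's sorted fraction s and tissue fraction t. Use tissue values for abundances and for weighting subtype profiles.

7. If dopamine neuron losses are severe, consider nuclei and repeat the comparison.

The size of this bias rests on thin evidence, so pilot the procedure on spare adults before using the old cohort.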